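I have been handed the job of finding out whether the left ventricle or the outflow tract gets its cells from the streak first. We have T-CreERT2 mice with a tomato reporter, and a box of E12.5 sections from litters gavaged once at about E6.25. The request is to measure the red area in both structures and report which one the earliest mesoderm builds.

A quick ranking by redness would probably put the outflow tract first, which is backwards. The drug stays active for a day or more, and T strengthens as the streak matures. Later cells thus carry more CreERT2 and can be labelled roughly three times as completely. A patchy ventricle might only mean poor recombination.

Could I dose at E5 so that the drug runs out sooner? That pairs leftover drug with weak Cre, so I would get sparse label with no assurance of selectivity.

What I need is the order in which label disappears, since cells that have already lost Cre cannot respond. I will use two-hour matings, stage parallel litters, and step the dose later, through E7 plus 7 hours and E7 plus 11 hours. Within each E12.5 heart, I will compare red area over total myocardial area for the two structures. Whichever drops out first left first.

The Cre explanation rests on correlation, so I will also stain both stages together for the oestrogen receptor domain and compare nuclear signal at identical settings.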